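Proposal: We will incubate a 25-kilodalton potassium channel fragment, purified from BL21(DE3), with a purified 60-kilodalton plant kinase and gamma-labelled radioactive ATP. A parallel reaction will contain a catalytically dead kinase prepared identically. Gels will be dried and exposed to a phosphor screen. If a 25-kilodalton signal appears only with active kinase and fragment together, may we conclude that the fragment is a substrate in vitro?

Review: Self-labelling of the kinase is the obvious concern, but the two proteins will run far apart.

The design also trusts a standard stock to add nothing, and such stocks can generate effects that are attributed to the experiment. In worms, a double dose of a transgene for stimulating neurons sometimes deforms them, for unknown reasons, and could mimic a mutant's signalling defect. Similarly, E. coli can deliver a fragment already phosphorylated, probably by its own enzymes, giving a Phos-tag shift that no added kinase caused.

That error needs a detector that sees old and new phosphate alike. The screen sees only radioactivity, which the fragment first meets in the reaction. Earlier phosphate might reduce labelling but cannot create it. The conclusion would stand, and the applicants should use the fragment as purified.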